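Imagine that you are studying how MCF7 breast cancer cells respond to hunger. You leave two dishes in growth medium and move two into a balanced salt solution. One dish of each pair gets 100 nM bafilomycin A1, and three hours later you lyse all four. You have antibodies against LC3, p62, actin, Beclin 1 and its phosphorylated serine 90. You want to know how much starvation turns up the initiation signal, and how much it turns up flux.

Which dish is your baseline for phosphorylation? You might say that either fed dish will do, because bafilomycin acts at the lysosome, far downstream of Beclin 1. But this very ordinary treatment raises phospho-S90 in well-fed cells. Inhibiting the vacuolar ATPase can generate reactive oxygen species, and serine 90 responds to more stresses than hunger. Divide by that lane and you can understate the starvation response. You might even blame its band on exhausted medium or a bad antibody.

So here is the thing to remember: read starvation signaling from the dishes that never saw the drug.

Run all four lysates together. In each lane, divide phospho-S90 by total Beclin 1 and call that P. Your starvation effect is P(starved)/P(fed), both without bafilomycin. Your drug effect is a separate number, P(fed with bafilomycin)/P(fed). Expect three elevated bands, but don't assume that they are equal or that the two effects add.

Next, test the cause. Give extra fed dishes 5 mM N-acetylcysteine for an hour, then continue with or without bafilomycin. If the antioxidant prevents the band, that points to oxidation. Keep these dishes as a side control, because antioxidants can change autophagy too.

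For flux, normalize LC3-II to actin and subtract the untreated value from the treated value within each medium. Could the extra phosphorylation inflate basal flux? It is plausible but unproven, so cross-check against p62 loss in the drug-free lanes.

If the drug effect rivals starvation, try shorter exposures until you find one that accumulates LC3-II with little phosphorylation. If you doubt the band itself, check that it is absent from the S90A mutant protein.

Finally, the evidence here is narrow and qualitative, especially for the oxidative explanation. Measure the size of the effect in your own cells, and test any other inhibitor before assuming that it behaves the same way.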